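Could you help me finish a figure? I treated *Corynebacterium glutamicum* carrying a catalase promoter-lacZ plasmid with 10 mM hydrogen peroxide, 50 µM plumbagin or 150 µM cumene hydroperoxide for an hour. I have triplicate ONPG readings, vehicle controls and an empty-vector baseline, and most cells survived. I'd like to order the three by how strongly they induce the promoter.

Your readings reflect both how much LacZ was made and how much still works. Oxidants can inactivate it unequally, scrambling the order while all your controls look fine.

Rank them by quantitative RT-PCR of the catalase transcript, normalized to a steady reference and then to vehicle. Before trusting the ONPG values, expose reductant-free extract from untreated reporter cells to each dose for an hour. Also treat a constitutive fusion, measuring activity and lacZ mRNA. Keep only doses that lower neither extract activity nor activity relative to mRNA beyond replicate scatter.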